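A signal that reaches its limit early conceals partial losses. In Yersinia bacteria, a reporter gene dims when protein secretion is blocked, but the feedback probably requires a severe block. Compounds that cut secretion by a third can leave it unchanged and be discarded.

Similarly, a concentrated reagent can modify an ion channel at almost its maximum rate, probably because the site is only slowly exposed. Most of the active reagent can then be removed with little slowing. Neither signal is proportional to what it supposedly reports.

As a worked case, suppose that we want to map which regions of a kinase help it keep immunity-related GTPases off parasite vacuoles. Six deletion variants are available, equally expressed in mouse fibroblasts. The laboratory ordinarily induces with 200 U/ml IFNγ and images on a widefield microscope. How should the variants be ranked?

Ranking requires intermediate effects to be visible, and a response at its limit flattens them together. Abundant IFNγ resembles the concentrated reagent, probably supplying GTPase to spare. Counting positive vacuoles would resemble the reporter, responding mainly to drastic losses. Variants that retain inhibitory activity could therefore look inert.

Both the induction and the score must be made sensitive. Titrate IFNγ with full-length kinase and empty vector, and find a near-threshold dose that separates them. Expect roughly 0.3 U/ml, but establish this for each kinase. At that dose, measure background-subtracted intensity on 20–40 vacuoles per variant per experiment, selected by phase contrast. Rank by 1 − (mean variant intensity / mean control intensity), with confidence intervals across experiments.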